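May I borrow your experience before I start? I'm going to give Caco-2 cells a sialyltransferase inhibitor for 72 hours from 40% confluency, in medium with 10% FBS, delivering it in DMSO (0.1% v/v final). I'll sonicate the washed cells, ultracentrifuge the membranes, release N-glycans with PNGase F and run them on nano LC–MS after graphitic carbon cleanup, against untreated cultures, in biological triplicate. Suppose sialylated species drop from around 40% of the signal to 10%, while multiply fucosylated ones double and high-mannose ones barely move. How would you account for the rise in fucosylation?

As the inhibitor takes effect, glycoproteins passing through the Golgi increasingly retain uncapped antennae. These are substrates for the fucosyltransferases that make H and Lewis structures, which Caco-2 cells express. A glycan already carrying core fucose thus readily becomes multiply fucosylated. Three days of growth and turnover allow these products to replace much of the older population.

The cells also experience DMSO and approach confluence, either of which could alter differentiation and glycosylation. Untreated controls do not separate out the solvent, but 0.1% is roughly a tenth of the usual differentiating dose, and both groups have had little time for post-confluent differentiation. Neither is likely to double fucosylation, although matching DMSO is easy.

Percentages could also rise simply because sialylated signal disappears. That would lift all remaining classes by 90/60, or 1.5-fold, including high-mannose glycans. Their stability instead points to redistribution within complex and hybrid glycans. Multiply fucosylated species should be totalled with and without sialic acid, so that merely losing sialic acid is not counted as gaining fucose.

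The likeliest explanation is relief of competition between sialyltransferases and fucosyltransferases for shared antennae, with no need for increased enzyme expression. The extra fucose should therefore be on the antennae, which tandem MS and linkage-specific fucosidases can check.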